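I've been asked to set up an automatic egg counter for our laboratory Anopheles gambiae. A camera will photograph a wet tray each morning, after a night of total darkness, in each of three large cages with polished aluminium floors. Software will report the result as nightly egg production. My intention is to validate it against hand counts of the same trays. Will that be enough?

Hand counts would only show that the software reads the tray correctly. With an unlit tray in this sort of cage, gambiae often put eggs on the floor, so the camera and I could agree perfectly and both be low. Perhaps females scatter their eggs when no light singles out the tray, or perhaps aluminium attracts laying regardless.

Validation therefore has to reach outside the picture. I'll wipe the floors, run two ordinary dark nights and search for eggs after each. If there are hardly any, the design can stay.

Otherwise I'll mount a weak lamp on the camera arm, pointing at the tray from dusk to dawn, and try the lowest output that reveals it. Collecting under a lamp works, but I shouldn't presume how many extra eggs it brings. I'll alternate nights with and without it, leaving trays in position, wiping floors first and counting both surfaces. If the tray takes a larger fraction when lit, all three counters get a lamp that runs on every collection night.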